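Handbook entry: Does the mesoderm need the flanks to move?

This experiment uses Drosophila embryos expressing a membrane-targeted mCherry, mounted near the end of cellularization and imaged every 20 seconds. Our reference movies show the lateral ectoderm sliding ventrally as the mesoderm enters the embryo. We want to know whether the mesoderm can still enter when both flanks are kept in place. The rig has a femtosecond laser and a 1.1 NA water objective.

1. Set the laser for cauterization, which pins cells to the vitelline membrane. Use 1,030 nm at 50 MHz, fill the back aperture, and begin with about 200 mW there and 40 ms per exposure. Ablation uses higher power and shorter exposures.

2. **Focus on the interface between the epithelium and the vitelline membrane.** This step decides whether the anchor survives invagination. The apical cytoplasm is a tempting target, but an anchor made 2–5 μm below the tissue surface holds only temporarily, presumably because it fuses less well to the membrane.

3. Draw one mid-lateral row on each flank, parallel to the anterior–posterior axis. Adjust focus along the way, since curvature otherwise takes you off the interface. Each 150 μm row takes about 12–20 seconds.

4. Record through the entire period of invagination. The flanks normally begin their shift of roughly 35 μm about six minutes after ventral apical area has fallen by 20%, so a movie that stops earlier makes weak anchors look sound.

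5. Make a kymograph across each row and note any resumption of ventral movement. Score left and right independently, because losing one anchor can allow delayed invagination and falsely suggest that flank movement is unnecessary.

6. Treat each row as fixed only up to its release. Beyond that frame, remove the constraint or end the analysis, because the tissue is free again.

7. Interpret embryos whose anchors held. Expect apical constriction without internalization between the rows. As controls for position, a single ventrolateral row should displace the furrow toward itself, and rows within about 45° of the dorsal midline generally allow internalization.

8. If anchors detach, correct the focus before changing anything else. The depth guidance comes from bench experience and does not predict holding times. Pulled tissue can also rip free, so confirm attachment in each embryo, and recalibrate if the optics, stage or species change.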